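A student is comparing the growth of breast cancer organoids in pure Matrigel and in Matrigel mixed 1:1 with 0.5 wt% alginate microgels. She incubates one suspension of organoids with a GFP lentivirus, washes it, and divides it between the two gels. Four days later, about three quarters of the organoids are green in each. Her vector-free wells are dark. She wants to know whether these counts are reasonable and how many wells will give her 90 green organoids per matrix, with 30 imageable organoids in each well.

A hasty reading would reject the Matrigel count as too high and order extra wells for a labeling shortage that does not exist.

Question 1. When would the two matrices give very different counts?

They would differ if vector were added to the medium after gelation. Set Matrigel then permits almost no transduction, while the 1:1 microgel composite can allow most organoids to be labeled. That difference appears to reflect how readily vector reaches embedded cells.

Question 2. Should she expect such a difference here?

She should not, because the organoids met the vector in suspension and were washed before embedding. No gel stood between vector and cells. Similar fractions from a shared suspension are expected, and the dark controls support real reporter expression. Her counts say nothing about delivery through either gel.

Question 3. How many wells does she need?

She should use her measured fraction without adjustment. The calculation is 90 / (30 × 0.75), which gives four wells per matrix. She can add a spare and proceed with the growth comparison.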